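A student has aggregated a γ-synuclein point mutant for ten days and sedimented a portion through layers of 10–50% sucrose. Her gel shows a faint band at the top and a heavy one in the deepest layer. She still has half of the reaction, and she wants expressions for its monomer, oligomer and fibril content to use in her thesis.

Most people would equate the deepest band with fibrils. But dense oligomers can land there too, making that band one measurement of two unknowns.

Spinning the reaction in plain buffer (100,000g, 30 minutes) supplies the missing measurement, because fibrils pellet while those oligomers remain suspended. If s is supernatant concentration over total concentration, the fibril share is 1 − s.

Now run that supernatant on the gradient. If a share m migrates like fresh monomer, everything deeper is oligomer. Hence monomer is sm and oligomer is s(1 − m).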